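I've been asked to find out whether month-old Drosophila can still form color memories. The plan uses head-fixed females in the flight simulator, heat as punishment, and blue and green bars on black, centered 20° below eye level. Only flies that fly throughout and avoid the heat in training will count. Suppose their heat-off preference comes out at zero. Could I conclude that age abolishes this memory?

Frailty is the obvious objection, but the inclusion rule ensures that these flies can fly and steer away from heat. What bothers me is drawing a conclusion about the whole animal from one strip of its visual field. An animal may respond to cues in a region where it shows no memory for them. Why that happens is unknown, but it makes a negative result specific to the place tested.

My strip is low and my background is black, a combination in which even young flies can score zero while discriminating the colors and escaping the heat. I'd be blaming age for something the display could produce by itself.

So I'll center the bars 20° above the eye's equator, spanning +10° to +30°. I'll level every head under a scaled eyepiece, with the clamp held as in the rig, so that mounting differences can't pass for age differences. Since that angle is only a starting value for our strain, I'll first confirm heat-off memory there in young females. Once that works, I'll run old and young flies interleaved at that same elevation.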